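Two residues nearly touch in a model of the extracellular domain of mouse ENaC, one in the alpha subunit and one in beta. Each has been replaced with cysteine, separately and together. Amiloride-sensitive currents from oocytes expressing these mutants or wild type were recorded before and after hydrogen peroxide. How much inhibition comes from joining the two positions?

Let R be blocker-sensitive current after treatment divided by that before. Peroxide scales native current by w, so R_wildtype = w. It can also inhibit strongly through an unpaired engineered cysteine, possibly by overoxidation, which DTT cannot undo. Thus R_single1 = wa and R_single2 = wb.

Assuming independence, with linking contributing a factor L, R_double = wabL. Dividing by wild type leaves abL, crediting both side reactions to the link. Instead, remove wab:

R_expected = R_single1 × R_single2 / R_wildtype

Linking inhibition = 1 − L = 1 − R_double / R_expected

Because linking and side oxidation compete for the same thiol, this is approximate. A large correction therefore calls for a reagent that leaves a and b near one. On fresh oocytes of all four constructs, apply 1 µM copper sulfate for about 40 seconds, wash, and give 10 mM DTT for one minute. Linking should affect only the double mutant, outlast washing and reverse with DTT. These conditions rest on one pair, so test wild type first. Report the whole-cell inhibition from whichever reagent disturbs the controls least.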